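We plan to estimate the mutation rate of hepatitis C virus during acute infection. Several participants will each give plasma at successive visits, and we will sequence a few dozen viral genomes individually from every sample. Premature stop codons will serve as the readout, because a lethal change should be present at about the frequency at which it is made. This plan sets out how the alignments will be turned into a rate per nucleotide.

We will count an identical stop at one position once per participant across all visits, after first separating possible editing sites. The same stop can appear in several genomes over time in acute hepatitis C. At our depth, chance matches are negligible if sites mutate at similar, ordinary rates, so the copies probably reflect one mutation. Scoring each would then inflate the rate.

The analysis will run in this order.

1. We will list every stop with its position, participant, visit and neighbouring bases.
2. We will screen for host-editing signatures, such as G-to-A changes at tryptophan codons, and give those sites their own rate. At APOBEC3 hotspots in HIV-1 cellular DNA, identical stops arise independently, and merging them can discard more than half the stops. Repeats at editing sites will be merged only with evidence of common descent, such as shared rare mutations outside editing contexts.
3. For other repeats, we will calculate the copies expected by chance as genomes sequenced times the typical rate of that substitution. A repeat far above expectation and confined to one participant will remain one event, particularly if it spans visits. Any that fails will be analysed separately as a possible hotspot, artifact or coincidence, and merged only if ancestry supports it.
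4. We will divide the retained events by the sites at risk, summed over all genomes. Each possible stop-creating substitution contributes one third of a site, assuming equally likely substitutions. Separated sites will leave the denominator too.

Merging is a practical convention that has not been shown to improve accuracy. Reverse transcription errors and inherited stops sampled once remain, so without editing hotspots the estimate probably still runs high. We will report the merged rate as the primary result, with the unmerged rate beside it.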